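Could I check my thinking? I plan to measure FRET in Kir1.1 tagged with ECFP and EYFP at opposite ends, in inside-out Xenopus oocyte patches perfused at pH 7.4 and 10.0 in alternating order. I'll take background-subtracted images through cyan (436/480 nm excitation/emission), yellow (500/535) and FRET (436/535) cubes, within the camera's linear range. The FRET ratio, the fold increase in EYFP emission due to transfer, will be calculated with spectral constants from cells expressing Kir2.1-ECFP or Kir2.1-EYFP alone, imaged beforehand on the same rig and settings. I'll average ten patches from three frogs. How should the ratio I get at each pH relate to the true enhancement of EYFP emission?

I'll start with what else reaches the FRET cube. ECFP's emission tail passes the 535 nm filter, and 436 nm light excites some EYFP directly. Both contributions are substantial, but they are exactly what the singly tagged cells measure. I subtract the ECFP contribution using the cyan image, then divide by the direct EYFP emission predicted from the yellow image, so no transfer gives a ratio of one. For false FRET to survive, the constants would have to differ between calibration and experiment. They depend on the fluorophore spectra and the optics, so carrying the tags on Kir2.1 should hardly matter. With the same settings, subtracted backgrounds and a linear camera, I'd expect errors of roughly a few percent in the constants, which would matter only for a very small enhancement.

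Next I wonder what the perfusate does besides gating the channel. EYFP has a pKa near 7 and is chloride sensitive, so perhaps a quarter to a third is dark at pH 7.4, while nearly all is bright at 10.0. But dark EYFP contributes to neither sensitized nor direct emission, and the bright form keeps essentially the same spectrum, so this cancels in the ratio. ECFP changes little over this range, and both proteins should stay folded during brief exposure to pH 10. Additional bright acceptors could compete for donors within a tetramer, but that would alter the true enhancement itself, which I would still measure correctly.

Finally, the illumination also bleaches the tags. Short exposures should lose little within one set of three images, and alternating the order keeps cumulative loss from favouring either pH.

So I expect your ratio at each pH to be about equal to the true fold enhancement of EYFP emission, with no important systematic inflation from bleed-through or direct excitation. The calibration is suitable as planned.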